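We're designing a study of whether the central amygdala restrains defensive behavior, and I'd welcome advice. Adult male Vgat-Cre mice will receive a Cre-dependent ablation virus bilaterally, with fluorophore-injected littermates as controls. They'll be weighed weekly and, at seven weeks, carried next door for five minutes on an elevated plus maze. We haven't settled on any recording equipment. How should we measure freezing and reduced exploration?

Choose the equipment with this in mind: your manipulation deletes a source of inhibition for good, and your outcome is an animal doing less. Wherever excitation goes unopposed for weeks, epilepsy is a possibility, and it offers two further reasons for doing less, namely the seizure and the suppression that follows it.

Chronic loss of these GABAergic neurons can indeed make mice epileptic within one to two months, probably because they normally hold the posterior basolateral amygdala in check. Entering a new environment appears to provoke the seizures, so a mouse could gain weight normally, behave well at home, and still seize on its way to your maze. If it then sat in a closed arm, tracking software would call it anxious. How much this shifts maze scores hasn't been measured.

Use video synchronized with EEG during the maze test itself, in both groups. Frontal and parietal skull screws against a cerebellar reference, sampled at 1 kHz, are suitable. Collect several home-cage days first, and keep recording on the trip next door. Align each immobile bout with the trace, looking for spikes and for high-amplitude discharges that give way to flattening. Report how many mice seize, and present the scores with and without ictal and postictal time, letting EEG recovery define the window. Describe any remaining difference as an effect of ablation, since chronic epilepsy could still contribute to it.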